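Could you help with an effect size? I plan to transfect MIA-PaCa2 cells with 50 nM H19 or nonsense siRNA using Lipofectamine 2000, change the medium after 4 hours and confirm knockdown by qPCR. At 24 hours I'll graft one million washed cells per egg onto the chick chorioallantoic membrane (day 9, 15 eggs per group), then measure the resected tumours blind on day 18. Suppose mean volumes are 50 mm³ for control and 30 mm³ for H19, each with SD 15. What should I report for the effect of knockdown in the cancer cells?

I start with what the volume contains: human cancer cells, plus chick stroma, vessels and fluid. If H19 did nothing, I would expect similar volumes in both groups, since both received the same lipid, RNA dose and handling. So I need to ask what else could produce a 40% gap.

Could siRNA carried into the egg impair the chick and shrink the tumour indirectly? A couple of millilitres at 50 nM holds about 100 pmol, and the medium change and washing remove the free material. Even if a generous tenth travelled with the cells, that would be roughly 0.2 nM across a 50 mL egg. Most would stay inside the grafted cells, and any released would be degraded or poorly taken up. It would also need a matching chick transcript to act differently from the control. That is far too little to explain the gap.

I also wonder about knockdown fading, because siRNA is diluted over roughly a week of cell division. However, it covers engraftment and early growth, and an early deficit can persist to day 18. Fading would tend to shrink the effect, so it doesn't undermine the difference seen. An off-target effect within the cancer cells remains possible with one sequence, and a second siRNA would strengthen the attribution, but nothing here points to one.

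I would report that transient H19 knockdown in the grafted cells reduced mean tumour volume by 20 mm³, or 40%. With 15 evaluable eggs per group, the standard error is 5.5 mm³ and the 95% confidence interval is about 9 to 31 mm³ (t = 3.65, 28 degrees of freedom, p ≈ 0.001). Cohen's d is 1.33, or Hedges' g 1.30. I would give the measured knockdown alongside these figures.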